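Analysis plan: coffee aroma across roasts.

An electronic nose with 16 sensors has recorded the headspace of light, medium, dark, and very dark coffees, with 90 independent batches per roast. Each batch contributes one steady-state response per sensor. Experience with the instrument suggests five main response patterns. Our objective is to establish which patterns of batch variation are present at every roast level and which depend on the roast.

Sharing will be judged by the fit lost when loadings are held equal across roasts. We will not require .95 congruence between separate PCAs, because noise and rotational mixing often push identical components below it.

Each roast's standardized matrix will be modeled as Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, where C contains 5−s common components and Bᵢ contains s specific ones. Pooled PCA will initialize C, and each roast's residuals will initialize Bᵢ. Two updates will alternate until convergence:

1. Scores will be Fᵢ = √90·UVᵀ, from the singular value decomposition Xᵢ[C, Bᵢ] = UDVᵀ.
2. Loadings will come from regressing data on the corresponding scores, using all roasts for C and one for Bᵢ.

We will record explained variance R(s) for s from 0 to 5 and maximize [R(s)−R(s−1)]/[R(s+1)−R(s)]. Because this ratio excludes both endpoints, we will also inspect the curve. The selected C will be reported as shared.

Sensitivity analyses will vary starts and component counts. Reliability with four groups is unestablished, so we will check recovery on simulated data.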